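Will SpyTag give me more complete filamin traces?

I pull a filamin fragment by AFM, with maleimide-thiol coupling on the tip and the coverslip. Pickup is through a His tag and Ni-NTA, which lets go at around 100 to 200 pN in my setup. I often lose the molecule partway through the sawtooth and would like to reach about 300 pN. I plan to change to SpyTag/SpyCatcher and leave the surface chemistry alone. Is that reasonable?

Yes, make the change. You should get higher detachment forces and more complete sawtooths.

There is a situation in which going covalent can lower the maximum. It arises when the old handle is strong enough to load maleimide anchors into the nanonewton range over and over. Those pulls probably strengthen the anchors through ring hydrolysis, whereas a covalent tether is broken on its first pull with the rings still closed.

Your handle releases at 100 to 200 pN, well before even a fresh anchor would be expected to fail. Your present limit is therefore set by His/Ni-NTA and owes nothing to strengthened anchors. Replacing it removes the weakest link, and 300 pN calls for no alkaline treatment or new linker.

Couple the proteins as you normally do, keep your soft cantilevers, and calibrate as usual. Keep the surface density low, allow enough contact time for pickup, and accept only single tethers with the expected filamin length increments. Each SpyCatcher reacts once, so change tips when the pickup rate falls off.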